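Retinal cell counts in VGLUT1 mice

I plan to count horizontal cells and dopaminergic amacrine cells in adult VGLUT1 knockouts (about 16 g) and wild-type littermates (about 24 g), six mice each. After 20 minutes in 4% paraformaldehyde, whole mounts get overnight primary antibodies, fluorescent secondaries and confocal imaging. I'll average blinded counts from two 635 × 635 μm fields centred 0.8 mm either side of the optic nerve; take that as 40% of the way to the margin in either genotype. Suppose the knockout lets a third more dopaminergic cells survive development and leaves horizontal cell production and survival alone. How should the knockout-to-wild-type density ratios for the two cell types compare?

I start with what a field count assumes. Density stands in for cell number only when the retinas have similar areas, as they usually do in normally grown adults. These knockouts weigh a third less, so I wonder whether the same cells could be packed into a smaller retina, raising both densities. But 0.8 mm is 40% of the way to the margin in both genotypes, which puts both radii at about 2 mm. Mimicking a one-third increase would need a radius roughly 13% shorter. The stated geometry excludes that and also places the fields at equivalent eccentricities, so I would make no correction for body weight.

The method also assumes that the markers reveal the cells equally well. Dopaminergic cells are usually identified by tyrosine hydroxylase, which is regulated by light-driven activity, and VGLUT1 loss disrupts that input. Their somata normally stain very strongly, however, and a quarter of them would have to become undetectable to erase the increase. Some change in brightness seems much likelier than that. Horizontal cells should likewise remain countable with a robust marker such as calbindin.

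Finally, I consider whether fields suited to abundant neurons capture enough of these sparse ones. The two fields cover about 0.81 square millimetres, which should hold roughly 25 to 35 dopaminergic cells per wild-type retina, against many hundreds of horizontal cells. With six mice per group, counting noise alone gives roughly 10% uncertainty in the dopaminergic ratio. That makes it the less precise of the two without shifting its expected value appreciably.

I therefore expect a knockout-to-wild-type density ratio of about 1.33 for dopaminergic amacrine cells and about 1.0 for horizontal cells. The dopaminergic ratio should be a third higher, with the horizontal cells providing an internal check that overall packing is unchanged.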